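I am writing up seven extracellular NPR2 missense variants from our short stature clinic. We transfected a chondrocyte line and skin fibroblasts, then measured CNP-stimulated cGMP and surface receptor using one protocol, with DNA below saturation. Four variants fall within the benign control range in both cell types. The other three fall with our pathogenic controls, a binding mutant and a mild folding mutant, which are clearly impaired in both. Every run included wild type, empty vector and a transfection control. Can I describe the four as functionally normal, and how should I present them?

Yes, you can. A normal result is doubtful when it comes only from a protein-production line such as HEK293 EBNA, which may fold a marginal receptor well enough to conceal its defect. Your results come from chondrocytes, which are relevant to growth, and agree with a second non-production cell type. Both also detect your mild folding mutant, so no further host is needed.

For the paper, adjust cGMP for transfection efficiency and express each variant as (variant − empty vector)/(wild type − empty vector). Do this separately for the two cell types, since their backgrounds and response sizes may differ. Plot the independent transfections with confidence intervals, and mark the thresholds set by each cell type's benign and pathogenic controls. Place the surface measurements alongside, so readers can see whether low activity accompanies low surface expression.

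Report the four as functionally normal for CNP-stimulated cGMP production and the three as damaging. For clinical classification, combine these findings with segregation and population frequency in the usual way.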